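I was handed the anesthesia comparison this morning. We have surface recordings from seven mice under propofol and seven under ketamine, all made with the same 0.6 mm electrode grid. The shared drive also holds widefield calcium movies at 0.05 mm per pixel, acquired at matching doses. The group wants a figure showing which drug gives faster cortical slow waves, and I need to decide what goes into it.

These data arise as a front passes each contact and leaves an arrival time, T. Speed is then 1/√((∂T/∂x)² + (∂T/∂y)²). If the front meanders between contacts, gradients in different directions partly cancel, and I get a straighter, faster wave than really passed. Whichever drug produces more meandering could win for that reason alone. Good plane fits won't reassure me, since the same averaging produces them.

So I'll start with the movies. I'll bin them to 0.1, 0.2, 0.4 and 0.6 mm, keeping the originals too. At every spacing, I'll filter stable segments at 0.1–5 Hz, detect Hilbert-phase crossings of −π/2 afresh, and cluster them into waves. Then I'll plot speed, planarity, wave count and interwave interval against spacing for both drugs, and repeat using local minima as the detector.

I'll believe a ranking only if it survives toward 0.05 mm. Crossing curves mean I write "scale-dependent." The electrode values belong beside the 0.6 mm imaging values, though I shouldn't expect exact agreement from a slow, indirect calcium signal.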